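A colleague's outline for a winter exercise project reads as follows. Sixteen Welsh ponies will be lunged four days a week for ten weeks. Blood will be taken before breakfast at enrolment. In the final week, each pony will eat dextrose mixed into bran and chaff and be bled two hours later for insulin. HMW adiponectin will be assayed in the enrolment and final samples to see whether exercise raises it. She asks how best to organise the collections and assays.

Add a blood draw before the dextrose meal in the final week, and measure HMW adiponectin in that tube. Two hours into an in-feed oral glucose test, the median concentration across horses and ponies is roughly 20–50% above its resting level. As outlined, the project compares a resting value with a post-meal one, so the ponies could appear to benefit even if lunging did nothing.

I would revise the schedule in this way.

1. At enrolment and in the final week, withhold hay and concentrates for three hours before sampling. "Before breakfast" leaves room for a pony to be finishing its overnight hay.
2. Draw the adiponectin sample before offering any feed, and write the timing on the tube.
3. On the test day, give the meal and take the two-hour sample as planned. It is still the right one for the insulin response.
4. Calculate each pony's change as its final resting HMW concentration minus its enrolment resting concentration.
5. If you add an HMW-to-total ratio, take both measurements from the resting tube. Total adiponectin shows no detectable change during the test, so a two-hour ratio would carry the rise in HMW with it.

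Please don't try to save a needle by scaling down the two-hour results. The change differs between animals, and about a third show no rise, so any single factor would push some ponies too low and leave others too high.

If you want to know the size of the shift with your own meal, run paired pre-meal and two-hour plasma on one plate. Then set the within-pony differences, with their confidence interval, against the exercise effect you hope to report. That comparison is optional once both visits supply resting blood.

Put the extra draw on the final-week schedule and go ahead.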